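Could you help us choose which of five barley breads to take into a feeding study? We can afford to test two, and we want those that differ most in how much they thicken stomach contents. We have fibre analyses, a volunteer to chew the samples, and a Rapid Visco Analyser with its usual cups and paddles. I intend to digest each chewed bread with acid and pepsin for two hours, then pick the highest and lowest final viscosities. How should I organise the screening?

Your choice depends on each bread actually mixing with the fluid. A chewed bolus is a cohesive lump, and in a smooth cup the paddle can drag it around intact. The reading then represents the digest poorly. The size and direction of that error are unmeasured, so you cannot correct the ranking afterwards.

1. Give the lump something stationary to break against. Keep the standard paddle and fix three plastic baffles, each 1 × 1 × 50 mm, vertically to the cup wall, 120° apart. Clearance falls from 1.9 mm to about 1 mm. Confirm that the paddle turns freely and the fixing withstands warm acid.
2. Discard the volunteer's first three boluses, then measure bolus dry matter for each bread.
3. Divide 3.1 by the dry matter fraction to get the grams of bolus required. Add water to 25% solids, then dilute 1:1 with gastric fluid, including pepsin and acid for pH 3.
4. Pilot at 120 rpm and 37 °C, looking for any lump riding on the paddle. Adjust baffles or speed if needed, then hold both constant. These settings come from one laboratory and one chewer.
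5. Run randomised triplicates for 120 minutes, logging every second from the start.
6. Keep the traces unsmoothed. Brief spikes probably mark fragments catching at the baffles, so the time they cease suggests relative disintegration speed. Read final apparent viscosity from the baseline beneath them.
7. Neutralise with bicarbonate and wet-sieve that day, from about 3 mm to 0.25 mm, to verify breakdown.

Choose the breads with the highest and lowest final baselines, provided their difference clearly exceeds the replicate scatter. The values are comparative because baffles change the calibrated geometry. If the feeding study concerns blood sugar, measure glucose release separately, since neither viscosity nor disintegration time predicts it alone.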